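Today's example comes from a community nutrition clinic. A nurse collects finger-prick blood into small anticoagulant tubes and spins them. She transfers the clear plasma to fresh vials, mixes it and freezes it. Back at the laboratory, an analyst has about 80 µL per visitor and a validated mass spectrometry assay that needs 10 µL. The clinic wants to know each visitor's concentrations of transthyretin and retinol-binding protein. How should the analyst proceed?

The standard move is to measure a small portion and let it speak for the whole, and its weakness is that the portion might be unrepresentative. That weakness matters when finger-prick blood separates along a glass-fiber strip and dries in place. A cutting from just beyond the red cells may deliver close to double the protein of an equal area downstream. With such strips, you would skip 5 mm, take the following 15 mm, and use total protein to adjust for shifts affecting a whole strip.

Now look at what our nurse did. She spun the blood and mixed the plasma as a liquid. It never traveled through a membrane, so no protein was fixed at any distance from the cells. One portion of a well-mixed vial is as good as another, and the standard move is correct.

So, first, thaw each vial completely and mix it gently again. Second, pipette 10 µL with a calibrated pipette. Third, add the internal standards and carry out digestion in the order the assay specifies, treating blanks, calibrators and quality controls alike. Fourth, run the samples and divide each target's peak area by that of its internal standard. Fifth, convert that ratio to a concentration with the calibration curve, allowing for any dilution that the calibrators did not share. Finally, confirm that controls and replicates pass the assay's limits, and repeat any sample that falls outside its working range at a suitable dilution.

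Then report the concentrations per volume of plasma. Should you scale everyone to the same total protein as well? You have no reason to. The pipette has already told you the volume, and these visitors may truly differ in how much protein their plasma contains. Scaling would remove some of the biology the clinic came to you to measure.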